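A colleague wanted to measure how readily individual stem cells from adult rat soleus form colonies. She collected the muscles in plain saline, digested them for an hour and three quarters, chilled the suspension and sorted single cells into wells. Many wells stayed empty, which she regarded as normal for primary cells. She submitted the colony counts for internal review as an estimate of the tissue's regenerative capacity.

These counts may reflect the isolation as much as the muscle. Enzymatic dissociation triggers p38 and JNK signalling, which promotes premature activation and death before any cell reaches a well. Her chilling step came after that exposure.

She should repeat the work with both pathways inhibited, since the pair protects growth better than either drug alone. Use 10 µM SB202190 and 2.5 µM SP600125 from mincing through sorting and collection, with tenfold lower concentrations in the dissection dish and washes. Limit warm digestion to about 40 minutes. Halfway through, decant the liberated cells into ice-cold buffer containing both compounds and replenish the enzyme solution on the settled tissue.

These conditions come from mouse work, so she should retain validated rat gates and include a DMSO-only arm. Lower phospho-HSP27 and phospho-c-JUN after digestion would show that the drugs are acting. Higher viability and more cells dividing by 48 hours would show that they help. Until then, she cannot attribute the empty wells to the tissue.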